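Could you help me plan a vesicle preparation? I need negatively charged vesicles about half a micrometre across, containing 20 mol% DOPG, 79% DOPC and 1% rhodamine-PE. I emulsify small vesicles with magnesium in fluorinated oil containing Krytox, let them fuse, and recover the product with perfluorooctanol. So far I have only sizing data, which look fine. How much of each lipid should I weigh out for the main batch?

Weigh out considerably less DOPG than you want to finish with. Fusion and release keep DOPC and the dye only about a third as well as DOPG, so a 20% mix could emerge above 40%.

First, run LC-MS with internal standards on a well-fused pilot batch and its starting mix. Divide each lipid's final standardized signal by its initial one, then divide by the DOPG ratio to get the relative retention rᵢ.

Next, convert your target fractions tᵢ into starting fractions with xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ). Provisional retentions of 1 for DOPG and one third for the others give 7.7% DOPG, 91.15% DOPC and 1.15% dye. Those retentions rest on one formulation and the correction is untested, so also prepare 5% and 11% DOPG. Watch the yield, which may drop with less DOPG.

Finally, repeat LC-MS on the products and scale up the closest. A zeta potential more negative than that of extruded 20% DOPG vesicles in the same buffer suggests excess DOPG, although leftover Krytox or magnesium can also move it.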